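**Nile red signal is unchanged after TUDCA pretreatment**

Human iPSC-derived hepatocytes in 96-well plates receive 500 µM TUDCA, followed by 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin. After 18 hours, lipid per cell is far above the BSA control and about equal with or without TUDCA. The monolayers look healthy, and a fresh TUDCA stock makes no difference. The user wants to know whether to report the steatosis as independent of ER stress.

Reporting independence would treat an inconclusive result as a negative one. At 200 µM palmitate, expect essentially no TUDCA effect, even in healthy cells that respond at 0–50 µM. Roughly half or more of the high-load signal can form without thapsigargin. That limits the possible drop but does not explain its complete absence. Whether the combined stress overwhelms TUDCA is unknown.

**Repeat the assay at lower palmitate loads, each with its own baseline.**

1. Prepare 0, 50, 100 and 200 µM palmitate, all with 25 µM oleate. Designate the two lowest as primary. Omitting oleate leaves too little lipid to rescue.
2. Give each load four treatments: fatty acids only (F), added 1 µM thapsigargin (S), thapsigargin after 500 µM TUDCA (R), and TUDCA without thapsigargin.
3. Include BSA, TUDCA alone and thapsigargin alone. Triplicates require 57 wells.
4. Sample extra wells at about 4 hours for CHOP and spliced XBP1, which may fade later.
5. Read lipid per cell at 18 hours and verify stable nuclear counts.
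6. Compute (S − F)/S for the portion due to thapsigargin, and (S − R)/(S − F) for how much of that portion TUDCA removes. Skip the latter if S barely exceeds F.
7. Confirm rescue in independent runs at the lowest load that clearly separates S from F.

**Interpret the repeat as follows.** Rescue restricted to low palmitate supports ER stress involvement there. TUDCA has other actions, so report any lowering without thapsigargin too. If the early markers do not fall, unchanged lipid remains uninformative. To verify that the assay can detect a decrease, pretreat for 24 hours with 20 µM obeticholic acid, which works in the full cocktail.

These concentration boundaries rest on limited evidence. Recheck them whenever the donor line or albumin ratio changes.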